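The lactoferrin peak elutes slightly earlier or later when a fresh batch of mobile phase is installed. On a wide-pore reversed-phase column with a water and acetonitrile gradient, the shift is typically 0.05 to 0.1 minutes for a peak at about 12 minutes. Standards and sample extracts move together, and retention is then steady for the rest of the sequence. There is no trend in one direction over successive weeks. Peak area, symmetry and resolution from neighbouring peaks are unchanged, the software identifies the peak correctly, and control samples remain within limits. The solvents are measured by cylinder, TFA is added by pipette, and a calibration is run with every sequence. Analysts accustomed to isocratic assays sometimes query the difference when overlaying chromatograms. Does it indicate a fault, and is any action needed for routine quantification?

No, this does not indicate a fault, and no corrective action is needed. A shift of 0.05 to 0.1 minutes at 12 minutes is under 1%, which is normal between mobile phase batches.

Protein retention is much more sensitive to acetonitrile content than small-molecule retention, and it also responds to TFA concentration. The small differences that come with cylinders and pipettes are therefore enough to move the peak. Standards and samples move together and you calibrate every sequence, so quantification is unaffected, as your control results confirm.

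Carry on as you are, comparing sample retention with standards from the same sequence. Prepare enough mobile phase for the whole run, and avoid topping up with a new batch partway through. Weighing the solvents could tighten the overlays, but would not improve these results.

To save repeated queries, add a sentence to the procedure such as: "Retention shifts of about 0.1 minutes between mobile phase batches are expected and acceptable when system suitability and controls pass." Investigate only if retention starts drifting within a run or steadily over weeks, samples separate from standards, or resolution or control results deteriorate.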